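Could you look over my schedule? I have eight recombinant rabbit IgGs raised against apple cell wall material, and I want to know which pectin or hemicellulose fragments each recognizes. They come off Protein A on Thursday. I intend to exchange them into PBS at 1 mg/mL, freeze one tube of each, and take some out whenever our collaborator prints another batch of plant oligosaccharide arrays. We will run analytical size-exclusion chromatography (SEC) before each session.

A quick reading of those arrays could assign a pectin epitope to an antibody that merely became sticky in the freezer. IgG frozen in plain PBS can acquire selective-looking binding while its SEC trace stays normal.

On Thursday, neutralize the eluates promptly and run preparative SEC if possible. Measure concentration and keep some unfrozen for the first slides. The essential step comes before freezing: mix four volumes of antibody with one of 1 M trehalose, giving 0.2 M trehalose and 0.8 mg/mL IgG. If you suspect competition with binding to glucose-rich fragments, use 1% bovine serum albumin instead. Quickly freeze 20 µL portions, store them at −80 °C, and thaw each once.

Evidence for this protection is limited and may not carry over to your array, so check it there. Take an IgG against a known protein, and compare fresh portions with repeatedly frozen and briefly acidified ones. Spots that appear after stress are your damage indicators. Include that control, stored like your samples, in every session. Set aside antibodies that bind only indicator spots, and confirm other hits independently.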